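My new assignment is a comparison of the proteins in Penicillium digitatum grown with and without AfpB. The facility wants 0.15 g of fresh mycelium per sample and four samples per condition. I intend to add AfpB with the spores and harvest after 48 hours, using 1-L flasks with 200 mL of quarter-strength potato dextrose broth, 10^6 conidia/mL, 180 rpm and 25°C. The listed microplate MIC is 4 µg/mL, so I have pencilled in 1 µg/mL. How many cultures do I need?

I should choose the dose by weighing mycelium from these very flasks, and only then count cultures. In at least one strain grown this way, AfpB allows no measurable growth at 0.25 µg/mL, and reportedly none at about MIC/60. My pencilled dose is four times the higher of those. No number of flasks would rescue it.

The working dose for that strain is 0.03 µg/mL, about MIC/130, which still costs roughly 95% of the biomass. I do not know whether our stock is the same strain, so I will proceed as follows.

First, I will prepare one spore suspension and set aside one AfpB batch, then use both for a fresh plate MIC and four flasks under my final conditions. One stays untreated, and the others receive MIC/4, MIC/32 and MIC/256, or 1, 0.125 and about 0.016 µg/mL on the listed value.

Second, I will collect and weigh the mycelium at 48 hours, draining each harvest in the same way.

Third, I will read the dose from those weights. Usable growth at MIC/4 would let me work near that level. If it gives too little and the control is normal, my first move will be replicated twofold dilutions from the lowest inadequate dose. Should that be 0.125 µg/mL, I would try about 0.06, 0.03 and onward until I had enough.

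Fourth, I will divide the required mass by the yield. At the expected 0.05 g per flask, each sample takes three flasks, so four samples take twelve, with untreated cultures on top.

Finally, I will tell the facility that differences will reflect stunted growth as well as direct AfpB action. Briefly treating established mycelium would address the acute response, but I was asked about continuous growth.

I am crossing out 1 µg/mL, starting the four flasks, and budgeting for twelve treated cultures at 0.03 µg/mL.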